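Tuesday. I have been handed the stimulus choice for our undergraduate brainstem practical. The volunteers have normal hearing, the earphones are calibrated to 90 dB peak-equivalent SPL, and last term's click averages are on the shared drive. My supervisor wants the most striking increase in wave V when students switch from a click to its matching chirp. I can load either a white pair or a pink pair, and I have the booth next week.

Pink tempts me, since low frequencies have most delay to correct. But this loud, they also reach the base, and a chirp probably desynchronizes their drive from the local one. Pink should deepen that basal loss without raising percentage apical gain, so I expect white to win. Shifting old click averages would hide this. I'll record both energy-matched pairs in successive highpass maskers, subtract to get bands, align them, and compute 100 × (chirp − click)/click from wave-V areas. The evidence is thin, so I'll check whether pink's basal values really are more negative.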